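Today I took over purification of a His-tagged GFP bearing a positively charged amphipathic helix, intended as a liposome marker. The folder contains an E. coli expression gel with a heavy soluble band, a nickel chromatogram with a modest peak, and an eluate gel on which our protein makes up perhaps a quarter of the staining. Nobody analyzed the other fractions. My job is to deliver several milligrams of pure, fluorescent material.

Ordinarily I would digest the DNA, load quickly and wash harder, but that assumes the fusion is binding in the first place. With this helix, much of it may be going into the waste, and harder washing cannot recover that. An obscured tag is one unproven explanation.

My main change will be an overnight detergent treatment of the whole lysate, debris included. I will break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free inhibitors, then add 2 mL of 2% sarkosyl in that buffer per 18 mL. It gets 15–18 hours of gentle rotation at room temperature. Next morning I will centrifuge, filter, bind and wash, then elute toward 500 mM imidazole with 0.2% sarkosyl present.

I cannot count on this for every construct, so a matching portion goes through the old way. Westerns of the flow-through and wash will locate any losses, and eluted protein times purity will give each yield. Once dialysis has removed the detergent, I will check fluorescence, clipping and particle size before handing anything over.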